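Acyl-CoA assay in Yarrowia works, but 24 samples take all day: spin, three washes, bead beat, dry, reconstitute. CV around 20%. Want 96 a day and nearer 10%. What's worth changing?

Drop the washes and the drying first, since both cost time and lose acyl-CoAs.

Filter a fixed biomass, around 5 OD units, and transfer it immediately into 0.5 to 1 mL of cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid. Bead beat in chilled 96-format racks, spin and inject from a 4 °C autosampler. If early peaks broaden, inject less or dilute with ammonium acetate, checking that long-chain species stay dissolved.

For the CV, put internal standard in the extraction solvent. Labelled acyl-CoAs or carbon-13 yeast extract are best, while heptadecanoyl-CoA suits long chains if your background is low, as Yarrowia makes some odd-chain lipids.

Compare six replicates of one culture by each method before scaling up. If medium salts suppress the signal, restore one quick rinse on the filter.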